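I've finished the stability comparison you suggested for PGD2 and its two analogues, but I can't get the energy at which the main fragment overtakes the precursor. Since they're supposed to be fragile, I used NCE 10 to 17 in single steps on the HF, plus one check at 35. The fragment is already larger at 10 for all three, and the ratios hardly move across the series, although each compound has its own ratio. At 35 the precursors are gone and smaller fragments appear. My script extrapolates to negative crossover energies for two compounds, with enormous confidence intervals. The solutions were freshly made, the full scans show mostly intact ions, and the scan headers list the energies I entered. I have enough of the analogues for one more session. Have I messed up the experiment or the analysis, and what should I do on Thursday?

Probably neither. On the HF, lipid mediator spectra often barely change below about NCE 18, even though it accepts settings down to 10, so your series probably measured the same point eight times. Discard the negative crossovers, which come from extrapolating a nearly zero slope.

The cause of this plateau is uncertain. My first suspicion is a floor on the applied collision energy, with the header still showing what you requested. The ions may also be breaking during isolation and transfer, which can be harsher in MS2 than in a full scan.

1. Before Thursday, look in the MS2 scan trailer for the applied HCD energy in eV, if your software reports it. Identical values would support a floor. Check a few ratios by hand too.

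2. Start the session with PGD2 alone. Infuse about 1 µM and run NCE 10, 18, 19, 20, 22, 24, 27, 30 and 35. Your useful range starts where precursor survival begins to fall. If 20 still matches 10, move the closely spaced points higher.

3. At minimum energy, widen the isolation window from about 1.5 to 4 m/z, then separately lower the AGC target. Better survival points to isolation or trapping effects, so keep whichever setting helps.

4. Run the analogues at eight to ten energies across the useful range, closest together just above the plateau, plus NCE 10, with other settings fixed. Cycle through separate PRM scans to save material, avoiding stepped NCE, which merges energies. Aim for three passes, keep solutions cold, and repeat PGD2 last to check drift.

5. Plot precursor intensity divided by precursor plus all fragments, because the main fragment itself breaks down at higher energy. Fit only above the plateau, since the flat stretch can distort the curve. Compare the energies at which survival falls to half its plateau value.

If the fragment still exceeds the precursor on the plateau, report the crossover as unresolved on the HF. If you need it, try a triple quadrupole or ion trap CID. Meanwhile, your existing spectra give a provisional ranking of gas-phase fragility, provided all three fragment by the same route.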